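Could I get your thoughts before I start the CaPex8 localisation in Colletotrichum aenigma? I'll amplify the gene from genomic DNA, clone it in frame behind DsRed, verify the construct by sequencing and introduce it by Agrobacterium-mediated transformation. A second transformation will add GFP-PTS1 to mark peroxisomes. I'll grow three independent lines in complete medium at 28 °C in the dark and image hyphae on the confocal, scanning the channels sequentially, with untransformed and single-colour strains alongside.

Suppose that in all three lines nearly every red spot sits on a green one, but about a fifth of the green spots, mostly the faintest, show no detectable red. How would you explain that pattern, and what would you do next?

I'll start with the fusion itself. The fungus should splice its own introns, and putting DsRed at the N terminus leaves free the C-terminal targeting signal typical of fungal Pex8. Since nearly every red spot sits on a green one, the visible protein is evidently reaching peroxisomes, with little going into aggregates or vacuoles.

Next, the imported protein has to become fluorescent. GFP-PTS1 is usually an abundant, bright cargo, whereas the fusion may be scarcer, and DsRed can take hours to mature, depending on the variant. Small peroxisomes hold less of both proteins, so the weaker channel loses them first. If a typical red spot is only about three times the detection threshold, an organelle with a quarter of that content disappears. That modest spread could easily account for the faintest fifth. Immature DsRed can also emit green, but this is probably weak beside GFP, and the red-only strain will show whether it contributes.

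Could the faint spots be a different population? Woronin bodies bud from peroxisomes and might retain a little GFP, so I'd note whether the unmatched spots cluster at septa. They could explain a few, but a distinct class isn't needed to explain red loss that tracks green faintness.

Finally, peroxisomes can move between sequential scans. That would leave unmatched red spots as well as green ones, regardless of brightness, so it fits poorly here.

I'd therefore read this as peroxisomal localisation of DsRed-CaPex8, with the faintest organelles most likely below the red detection limit. Next I'd outline spots using the green channel and plot background-subtracted red against green intensity, using the GFP-only strain to define zero red. I'd then reimage with more red signal collection and line-by-line switching. I expect a continuous relationship and a shrinking green-only fraction. Only if a separate group stayed red-negative, while equally green spots showed clear red, would I pursue a distinct population with a faster-maturing red tag and a Hex1 marker for Woronin bodies.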